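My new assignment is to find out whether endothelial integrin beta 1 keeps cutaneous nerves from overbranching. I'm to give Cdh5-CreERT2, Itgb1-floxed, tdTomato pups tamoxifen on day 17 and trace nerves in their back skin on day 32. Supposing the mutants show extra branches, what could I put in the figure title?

I could put "Itgb1 loss in Cdh5-expressing cells increases nerve branching". With this tissue and timing, the perineurium around the bundles will recombine too, so the defect might start in the nerve's own covering. I'll sort red cells and check Itgb1 expression and deletion in the Pecam1-negative, Krt19-positive fraction, and in any labeled Schwann or mural cells. If they don't express it or clearly retain it, the title can say "endothelial". If any express and lose it, I'll reserve that word until a vascular driver verified to spare them reproduces the branching.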